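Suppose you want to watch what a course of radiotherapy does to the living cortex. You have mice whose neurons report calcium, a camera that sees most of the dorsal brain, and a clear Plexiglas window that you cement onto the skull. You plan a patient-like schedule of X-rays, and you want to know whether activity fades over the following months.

Your training tells you to measure, treat, and measure again. But think about what else is in the beam. That plastic and cement assembly can come out optically worse, and a poorer view gives you smaller signals and weaker correlations, just as a damaged brain would. Will shams help? Their windows never get irradiated, so they won't.

Instead, deliver the radiation first and put the window on afterwards. You sacrifice the baseline, and a randomized, age-matched group given only anesthesia takes its place. Implant both groups together when their scalps and weights permit, perhaps a week or two later. Let them recover, spend a week accustoming them to head restraint, and image them side by side at one, two, and three months. Check brightness and vessel sharpness at fixed settings, and correct for hemoglobin before comparing activity.

Now, the evidence here is modest, and glass or lower doses may behave differently. If you really need that baseline, first establish in living mice that irradiated windows stay as clear as sham ones to the end.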